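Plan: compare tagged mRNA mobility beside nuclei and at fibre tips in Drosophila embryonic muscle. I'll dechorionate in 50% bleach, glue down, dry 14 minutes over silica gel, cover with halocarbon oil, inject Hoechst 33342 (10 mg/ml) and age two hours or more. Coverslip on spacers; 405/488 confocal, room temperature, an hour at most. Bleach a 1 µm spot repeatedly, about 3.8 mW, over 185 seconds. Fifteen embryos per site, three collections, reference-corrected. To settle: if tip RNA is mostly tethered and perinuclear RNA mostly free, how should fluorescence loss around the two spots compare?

Injury could make you measure RNA in dying muscle, but it would need to be widespread to erase a strong mobility difference. Brief dechorionation, controlled drying, oxygen-permeable oil and spacers are normally tolerated. Fourteen minutes is on the long side for drying, so reject flaccid embryos. Your bleach is intense but local, and continued development and intact fibres afterwards would argue against serious damage.

Hoechst also does more than mark nuclei. Violet illumination can convert it to a green-emitting form, which could mask loss specifically beside nuclei. However, that signal is mainly on DNA and would have to rival your cytoplasmic tag to matter. Bleach at 488 nm, use 405 nm sparingly and exclude nuclei from the measured regions, and it should be minor.

I expect faster, deeper and more widespread loss around the perinuclear spot, because free RNA keeps entering the beam and draining the surrounding pool. At the tip, the spot itself should darken while neighbouring tethered RNA stays bright, apart from a small loss from its mobile fraction. Compare regions at equal distances outside the bleached spots, and discard recordings in which contraction moves the fibre through the beam.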